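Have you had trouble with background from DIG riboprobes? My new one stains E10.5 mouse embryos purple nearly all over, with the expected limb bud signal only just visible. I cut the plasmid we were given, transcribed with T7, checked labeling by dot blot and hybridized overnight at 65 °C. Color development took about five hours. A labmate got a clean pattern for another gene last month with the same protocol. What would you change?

My first suspect is too much probe, especially since the protocol works for your labmate. A dot blot confirms labeling but says nothing about size, so run the probe and cut template on a gel. You want complete linearization and one main RNA band. Estimate its concentration, then try 0.1, 0.3 and 1 µg/ml.

Next, check the map or sequence the plasmid. The limb signal suggests you have the antisense strand, but an incomplete digest or distant cut adds vector sequence, and repeats or a poly(A) stretch in the insert can also cause background. If so, PCR a unique 500 to 900 bp region with the T7 promoter on the reverse primer, transcribe that and column purify the probe.

Include a no-probe embryo and one with your labmate's probe. If only yours is dirty, it's the probe. If the no-probe embryo stains, use fresh block, preadsorbed antibody, overnight washes and fresh staining buffer with 2 mM levamisole. If only the two probed samples are dirty, remake the hybridization and wash solutions and check the oven temperature.

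Five hours of development is reasonable. Puncture the brain vesicles so they don't trap reagents, and if dilution only partly helps, hybridize and wash at 70 °C. Should background persist, switch to a nonoverlapping probe.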